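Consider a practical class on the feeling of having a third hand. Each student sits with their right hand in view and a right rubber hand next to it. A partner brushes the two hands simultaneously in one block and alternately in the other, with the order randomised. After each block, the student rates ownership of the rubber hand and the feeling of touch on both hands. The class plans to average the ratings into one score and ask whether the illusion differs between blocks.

Combining these ratings causes trouble when a matching rubber hand is compared with one from the opposite side. Ownership can then fall while duplicated touch persists, which weakens the contrast in the average.

Here, however, the rubber hand matches in both blocks, and only timing changes. Asynchronous brushing is expected to reduce both sensations, so the planned score suits the question. Average each student's ratings within each block, subtract the alternating score from the simultaneous score, and test the mean difference against zero with a t-test. A reliably positive difference indicates a stronger overall illusion with synchronous brushing.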